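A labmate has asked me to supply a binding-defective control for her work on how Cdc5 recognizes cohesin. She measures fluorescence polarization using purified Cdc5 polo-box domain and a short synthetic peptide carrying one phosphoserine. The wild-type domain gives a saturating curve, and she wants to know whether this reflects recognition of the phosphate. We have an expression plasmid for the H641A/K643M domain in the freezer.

Is the pincer mutant strong enough for this job? I would doubt it if she were measuring recruitment in cells. There, H641A/K643M keeps half or more of Cdc5's ChIP signal at cohesin sites, and it takes a cleft allele such as W517F/V518A/L530A to remove docking.

But she has a purified domain and a singly phosphorylated peptide. Phosphopeptide binding in vitro is exactly what these substitutions cripple, and the two residues contact the very phosphate she is asking about. The plasmid we already own is the right control, and I have no reason to build a cleft mutant.

I'll purify mutant and wild-type domains side by side, confirm that both are soluble, and measure their concentrations. She can titrate each over the same range against a fixed amount of labeled peptide, and also run wild type against the unphosphorylated version. If binding weakens sharply both without the pincer and without the phosphate, she can conclude that the domain binds this peptide through ordinary phosphate recognition.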